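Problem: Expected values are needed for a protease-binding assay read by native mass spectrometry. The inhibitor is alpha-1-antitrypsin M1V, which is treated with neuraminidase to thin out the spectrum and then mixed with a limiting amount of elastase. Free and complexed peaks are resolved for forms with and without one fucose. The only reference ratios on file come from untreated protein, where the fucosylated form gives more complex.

Copying the filed values would overpredict the fucosylated form's relative binding. Core fucose survives neuraminidase, but its advantage does not, apparently because it acts through the glycan's sialylated tips. Give matching mono- and non-fucosylated forms of desialylated M1V one expected ratio, measured on digested material. To verify this, assay untreated and digested aliquots at the same elastase dose in at least three independent experiments. Divide complex intensity by free intensity for each form, and confirm that the digested pair agrees within tolerance. Repeat this check for every new protein, variant or digestion.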